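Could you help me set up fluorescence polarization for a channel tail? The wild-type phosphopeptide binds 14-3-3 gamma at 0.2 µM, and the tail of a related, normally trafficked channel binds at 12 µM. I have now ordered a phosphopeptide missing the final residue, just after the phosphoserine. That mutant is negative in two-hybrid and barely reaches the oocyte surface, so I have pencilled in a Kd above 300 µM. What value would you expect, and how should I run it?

I would expect roughly 0.6 to 5 µM, or 3 to 25 times the parent's Kd. That would make your inactive mutant a tighter binder than the working relative. The factor is based on few tails, so use it to design the titration and let the curve decide.

Your 300 µM guess assigns the whole cellular defect to affinity. But yeast and oocytes must phosphorylate the tail, and losing the neighbouring residue can slow the kinase. Weaker binding may also expose the phosphate to phosphatases. Occupancy is about f × P/(Kd + P), with f the phosphorylated fraction and P the concentration of excess 14-3-3. Moderate losses in both terms can look like no binding, whereas your synthetic peptide arrives fully phosphorylated.

1. Titrate about 10 nM labelled peptide with gamma from 1 nM to 100 µM. Run all three tails together, with unphosphorylated controls. Avoid piloting with sigma alone, which may miss the interaction.

2. Fit signal = baseline + amplitude × P/(Kd + P). Repeat with points clustered around each Kd, and report the mutant-to-parent ratio from this one method.

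3. Compare unphosphorylated parent and mutant in a short kinase reaction. A long incubation could conceal a severalfold rate difference.

4. Estimate f in oocyte extracts on phosphate-affinity gels, assigning bands with phosphatase-treated and serine-to-alanine samples.

5. If another phosphosite lies immediately upstream, test singly and doubly phosphorylated peptides. The second phosphate can push Kd to hundreds of micromolar, making kinase-treated material misleading.

6. Compare the mutant with the 12 µM relative. If it binds at least as tightly, affinity alone does not explain its retention. Look at f and at the COPI retrieval coat, whose binding can be blocked by phosphorylation itself.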